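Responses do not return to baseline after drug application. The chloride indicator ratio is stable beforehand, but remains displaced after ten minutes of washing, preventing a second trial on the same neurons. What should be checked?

First check whether the drug is really clearing, then whether the cells or the signal have changed.

- Time bath exchange with a dye. Aim for about 2 mL/min, remembering that lipophilic or tightly bound drugs can linger much longer.
- Look for swelling or blebbing, and shorten or weaken the application if you see either. Healthy cells that are slowly recovering should extrude chloride faster at 32 to 34 °C.
- With a YFP-based sensor, measure pH, since lasting acidification mimics elevated chloride.
- A lingering chloride channel blocker may depolarize neurons, driving chloride in through other routes. If you used one, measure membrane potential and repeat in low external chloride, where a rise from influx should disappear.
- Inspect both raw channels and background, and run an equally long vehicle trial. If that drifts too, reduce illumination.

Try one 30 minute wash with sparse imaging. If recovery still fails, use one application per coverslip or slice and compare with matched controls.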